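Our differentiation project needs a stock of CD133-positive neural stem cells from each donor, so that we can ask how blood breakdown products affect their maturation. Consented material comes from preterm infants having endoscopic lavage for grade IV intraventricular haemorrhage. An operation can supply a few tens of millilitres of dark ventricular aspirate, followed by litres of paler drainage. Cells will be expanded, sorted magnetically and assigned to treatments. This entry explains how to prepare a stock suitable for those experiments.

1. **Arrange the first draw before surgery.** Have the surgeon collect cerebrospinal fluid into a 50 mL syringe on the outflow channel, using minimal suction, before any Ringer's solution runs in. Cap and label it. This choice largely determines what reaches the sorting column.
2. **Keep the drainage out.** Its volume makes harvesting everything attractive, but expect only about one cell in four to carry CD133 in drainage cultures, against about two in three from the first draw. Three passages do not close that gap. Grow any backup separately, because mixing probably lowers purity.
3. **Spin promptly at 370 × g for 10 minutes.** Safe holding conditions are unknown. Red-cell removal is unnecessary.
4. **Resuspend in growth medium.** Use DMEM/F12 with N2, B27, nonessential amino acids, antibiotics, 2 µg/mL heparin, 20 ng/mL each of EGF and FGF2, and 10 ng/mL LIF to sustain undifferentiated growth.
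5. **Plate on Matrigel or poly-L-ornithine/laminin.** Try several densities with early donors, since no starting density is established.
6. **Feed at 24–48 hours.** Small aggregates among the erythrocytes indicate a good start.
7. **Reseed at 12,000 cells/cm² when passaging.** Schedule experiments around a doubling time of about four days.
8. **Confirm identity at passage 3.** Look for roughly 60% CD133 positivity, no CD45, widespread SOX2, nestin and NKX2.1, and little PAX6. Some CD34 does not by itself mean blood contamination.
9. **Sort for CD133 after expansion.** Waiting until passage 7 is unlikely to enrich the culture further. Assign the sorted cells to treatments.
10. **Verify the source locally.** Experience is limited, donors vary, and the advantage concerns proportion rather than total yield. Compare both fluids from the same infants at matching passages. Do not assume that term infants or non-haemorrhagic fluid will supply equivalent stocks.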